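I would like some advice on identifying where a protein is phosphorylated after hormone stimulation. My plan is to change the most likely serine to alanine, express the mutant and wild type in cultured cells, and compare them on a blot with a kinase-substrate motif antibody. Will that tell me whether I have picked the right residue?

A surviving band would not rule your serine out. Motif antibodies can detect several sites: on overexpressed hepatocyte SIK2, removing the glucagon-induced band takes three or four substitutions together.

Check your protein at near-endogenous expression, comparing stimulated-minus-basal signals after dividing by total recovered protein. If the mutant's induction falls to background, that serine is needed for the signal. If it persists, keep the serine, map other responsive sites by mass spectrometry, and confirm them on endogenous protein. Then blot combined mutants beside wild type and singles to find a set that removes induction.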